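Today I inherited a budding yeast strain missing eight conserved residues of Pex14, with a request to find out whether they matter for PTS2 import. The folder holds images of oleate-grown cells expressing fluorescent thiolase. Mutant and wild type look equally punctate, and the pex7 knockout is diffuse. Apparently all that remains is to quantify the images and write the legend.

My knockout proves that Pex7 is necessary, but cells may have enough to spare that a recycling fault never shows. I will lower Pex7 roughly tenfold in both strains with a tetracycline riboswitch, verify equal amounts by blotting, and back off if wild type falters. Then I will remeasure peroxisome-to-cytosol ratios, looking for a thiolase gap while a PTS1 reporter holds steady. Separately, I will compare pelleted with total Pex7 at native expression, because normal cargo can coexist with stranded carrier. Until then, my legend must leave the residues' role open.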